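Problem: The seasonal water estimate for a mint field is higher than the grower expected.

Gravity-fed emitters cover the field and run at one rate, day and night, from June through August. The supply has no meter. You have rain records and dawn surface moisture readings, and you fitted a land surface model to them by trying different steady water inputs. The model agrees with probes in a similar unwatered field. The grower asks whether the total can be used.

Surface moisture reflects both how much water arrived and when. In a model, pulses can keep soil wetter on average than an equal steady supply, possibly because less evaporates. Since 0.01 cm³/cm³ can move an irrigation estimate by 20% or more, fitting steady input to a morning-watered field can add about half to the total despite excellent correlation.

These emitters never stop, however, so steady input is the correct schedule. Keep it and finish the usual checks.

1. Use about 100 candidate inputs per 16–24 day window, from a range that does not stretch disproportionately above plausible use.
2. Weight each by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation.
3. Normalize, subtract rain from the weighted mean input, and resample states for the next window.
4. Confirm that you can recover a known seasonal total from simulated readings. Evidence on these sensitivities is mixed, so check them for your soil and emitters.

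If recovery is good, report the estimate with its uncertainty and no timing correction.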